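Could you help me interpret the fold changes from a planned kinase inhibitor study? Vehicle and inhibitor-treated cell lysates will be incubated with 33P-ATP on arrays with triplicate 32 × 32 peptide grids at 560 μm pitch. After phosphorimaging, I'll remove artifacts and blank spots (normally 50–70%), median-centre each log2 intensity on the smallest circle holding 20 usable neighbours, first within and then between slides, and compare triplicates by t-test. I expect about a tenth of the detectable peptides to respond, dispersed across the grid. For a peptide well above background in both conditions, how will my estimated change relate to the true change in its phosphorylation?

I recognise local median-centring from expression microarrays, where it relies on plentiful spots, mostly unchanged signals and a layout unrelated to the biology. A kinase array could lack the unchanged majority, because one kinase can phosphorylate many peptides and an inhibitor can depress most of the grid. Centring would then erase the shared decrease. Here, though, I have about two responders among each 20 neighbours. Even if both fall sharply, the median moves only to about the 44th percentile of the unchanged spots, or roughly 0.14 standard deviations. For a spread of one log2 unit, that is about 10%, and the between-slide step should tend to reduce it further.

I also wonder whether the blanks make the neighbourhoods too wide. With 30–50% of spots usable, I need about 40–67 positions to find 20, giving a radius of roughly 2–2.6 mm, against 1.4 mm on a full grid. Circles will be larger at the edges, but on an 18 mm grid they remain local enough to follow smooth gradients. Only strong blemishes on a finer scale would escape, and after artifact removal those should mainly add scatter.

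So, for a peptide well above background in both conditions, I expect your estimate to track the true change in on-array phosphorylation in both direction and size. A true halving should read close to −1 log2 unit, perhaps attenuated by roughly a tenth of a unit if all responders fall, while unchanged peptides should sit near zero.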